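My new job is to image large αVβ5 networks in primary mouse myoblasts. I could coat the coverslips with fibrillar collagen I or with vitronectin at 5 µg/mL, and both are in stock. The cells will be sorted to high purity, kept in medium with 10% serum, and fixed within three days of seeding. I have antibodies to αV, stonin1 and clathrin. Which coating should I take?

Fibroblast contamination is the first thing anyone asks about with primary myoblasts, but sorting should keep it low over so short a culture.

What bothers me is that my whole case for vitronectin is that it binds the receptor, while what I need is a large assembly, quickly. Evidence of binding carries no timetable. A surface may support attachment at once and the bigger structure only much later.

That is how serum-grown C2C12 myoblasts behave. They need about ten days to make large networks on vitronectin, but only one to three on fibrillar collagen I, which isn't even a classical αVβ5 ligand. The mechanism is unknown and the comparison unquantified, so for primary cells I have only a suspicion. If it holds, three days on vitronectin could persuade me that they can't make networks at all.

I'll make collagen my first choice and test it against vitronectin at 24, 48 and 72 hours, scoring the fraction of cells with networks. Collagen should pull ahead if these cells resemble C2C12. I'll mix 3–4 mg/mL stock, 10× DMEM and 10× reconstitution buffer 8:1:1 on ice, confirm pH 7.4, and let a thin layer polymerize for 30 minutes at 37 °C in 5% CO₂. Since C2C12 networks largely lack clathrin, I'll score interconnected αV and stonin1 staining, and tally clathrin plaques on their own.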